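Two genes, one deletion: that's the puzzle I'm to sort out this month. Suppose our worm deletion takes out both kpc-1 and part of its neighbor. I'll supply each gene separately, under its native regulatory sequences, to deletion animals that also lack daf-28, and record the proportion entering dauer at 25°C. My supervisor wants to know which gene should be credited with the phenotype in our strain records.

Seeing a convertase and dauer together reminds me that KPC-1 rescues from either neurons or intestine in this background. Its relative EGL-3 even gives partial rescue when aimed at muscle. That becomes a trap when someone reads a tissue-specific rescue as the enzyme's normal location. The pattern also varies from lab to lab, so anyone mapping a source should compare tissues in their own assay and then attempt removal from the candidates.

Does any of that touch this job? All I have to put in the record is a gene name, and each gene will be under its native control. Wherever KPC-1 meets its substrates, rescue by kpc-1 alone would tie the defect to its loss. I can use the standard design.

First, I'll prepare two sequence-verified genomic fragments, making sure that each contains only one intact gene. That deserves the most care, as a fragment carrying both couldn't distinguish them.

Next, I'll make two or three marked lines per fragment in the deletion strain lacking daf-28. Without that sensitized background, loss of kpc-1 wouldn't give me a dauer defect to rescue.

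Then I'll collect eggs over a short window and grow them at 25°C with plenty of food, including plates of daf-28 alone as my baseline. On each test plate I'll tally dauers and non-dauers among marked animals and their unmarked siblings, and I'll repeat this with fresh broods.

Finally, I'll compare the proportions line by line. If only the kpc-1 fragment returns animals toward baseline, kpc-1 gets the credit. If only the neighbor's does, the neighbor gets it. If neither does, I'll verify expression and try them together.

I'll build those two fragments and enter whichever gene rescues, noting the daf-28 background and the temperature.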